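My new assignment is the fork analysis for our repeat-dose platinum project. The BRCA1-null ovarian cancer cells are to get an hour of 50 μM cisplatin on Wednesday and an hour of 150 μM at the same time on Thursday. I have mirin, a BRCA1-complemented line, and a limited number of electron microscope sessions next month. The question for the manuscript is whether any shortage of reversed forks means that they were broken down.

The customary move is to add mirin, watch reversed forks return, and call that degradation. The flaw is that on this schedule they return even though fiber tracts are intact without the drug. Mirin also removes detectable gaps from more than half of the forks that would show them, so reversal isn't the only thing it changes. After one 150 μM dose, tracts shrink by about 30% and mirin rescues both readouts, but I can't borrow that result for cells that had Wednesday's treatment.

Above all, then, I need fibers from cultures treated just like the microscopy cultures. Both sets get the pre-dose. On Thursday, both get vehicle or four hours of 50 μM mirin, with cisplatin during hour four. For the fiber dishes, I'll give 20 μM IdU for the 20 minutes before cisplatin, then 200 μM CldU along with it. I'll measure the IdU segment on at least 200 two-color fibers per condition. A single-dose pair will confirm that I can detect shortening.

Next, my scoring sheet needs a column for single-stranded gaps on daughter arms. I'll exclude the junction and report the fraction of gapped forks beside the fraction reversed. That takes no extra samples.

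I'll hold the spare sessions until the fibers are measured. If tracts are intact without mirin, I'll try the complemented line under identical treatment, with and without mirin, including a control that skips Wednesday. If reversal is low there and mirin raises it, a rescue can occur even with working fork protection. If it is high and stays high, I can't conclude anything, since pre-dosing induces little or no PRIMPOL in proficient cells and they are an imperfect match for mine.

I'm fixing the wording now. Shortened tracts that mirin protects will earn the word "degradation." With any other fiber result, a rescue goes into the manuscript as mirin-sensitive reversal, with no cause attached.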